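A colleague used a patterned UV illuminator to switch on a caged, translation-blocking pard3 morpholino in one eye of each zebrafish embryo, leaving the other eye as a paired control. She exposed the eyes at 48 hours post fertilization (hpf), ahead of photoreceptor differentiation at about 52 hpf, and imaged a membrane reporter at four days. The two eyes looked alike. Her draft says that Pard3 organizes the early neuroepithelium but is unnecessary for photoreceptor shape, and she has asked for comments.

Repeat the experiment with illumination at about 30 hpf, and hold the conclusion until then. Patterned light controls where the morpholino is released, but it does not clear the Pard3 already there. Binding of the morpholino and loss of that protein can take close to a day. With four hours of lead, both eyes probably entered differentiation well supplied, and ten hours might do no better.

First, derive the time by subtracting the lead from the onset. A starting lead of 22 hours gives 30 hpf. Layers have yet to form at that age, but the remaining protein should largely protect them.

Second, validate the optics. Pair the morpholino with its photocleavable sense strand at roughly 1:1, and find a dose that reproduces the ordinary knockdown when given to whole embryos at 5 hpf. Published exposures may be too short for this instrument.

Third, treat single eyes at 24, 30, 36 and 42 hpf. Use the last of these that yields a convincing defect in a well-layered retina. The suggested lead rests on only a few genes and its cause is inferred, so compare Pard3 staining between the eyes at 52 hpf before accepting any negative.

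Fourth, raise injected siblings without illumination until the endpoint. Slow leakage would affect both eyes and escape a paired comparison.

Fifth, count photoreceptors in each eye, because an effective knockdown can cost half or more of the rods. Beside the counts, report the apical fraction: outer limiting membrane to inner segment tip, divided by outer plexiform layer to the same tip.

Finally, if the question demands intervention near 50 hpf, act directly on protein function, for example by inhibiting the associated kinase aPKC. A bath-applied drug needs separate control animals and tests the pathway more broadly, but it can expose a requirement that late uncaging misses.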